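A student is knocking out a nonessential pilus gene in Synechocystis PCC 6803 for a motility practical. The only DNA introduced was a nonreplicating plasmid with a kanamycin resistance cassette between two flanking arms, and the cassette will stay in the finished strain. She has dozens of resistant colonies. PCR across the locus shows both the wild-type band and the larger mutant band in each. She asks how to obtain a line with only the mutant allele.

Two bands appear because recombination initially changes only one or a few of a cell's roughly twenty chromosome copies. That is enough for resistance, so the colony grows with both alleles. Copies are then shared out at division, and some descendants inherit more mutant ones than others.

When inducible Cas9 is used to remove the remaining copies, its expression must be low enough beforehand to spare transformants and high enough afterward to cut them all. That calls for a strong promoter with a tight switch, such as Ptrc with its leader and riboswitch B.

Here the introduced DNA carries only a marker and its arms. There is no nuclease to leak or fall short, and no replicating vector to cure. Kanamycin already favors cells with more mutant copies, so ordinary segregation is right.

She should restreak several single colonies on increasing kanamycin concentrations for a few rounds, repeating the PCR beside a wild-type control. Once the wild-type band is gone, she should grow the line without antibiotic and confirm that it stays absent.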